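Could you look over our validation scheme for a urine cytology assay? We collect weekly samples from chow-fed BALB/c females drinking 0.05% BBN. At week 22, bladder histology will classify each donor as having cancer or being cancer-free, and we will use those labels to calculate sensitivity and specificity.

Your donors are BALB/c females, so most will probably develop invasive carcinoma in the renal pelvis or ureter, usually without bladder cancer. Those tumors can shed cells into urine, and your scheme would call correct detections false positives.

Assign labels only after sectioning both pelves, both entire ureters and the bladder. Finish around week 17 and necropsy earlier casualties, because wasting and death are common and most likely reflect these tumors. Hold the diet constant, as it can shift their location. Evidence is limited, so verify the site in a few donors first.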